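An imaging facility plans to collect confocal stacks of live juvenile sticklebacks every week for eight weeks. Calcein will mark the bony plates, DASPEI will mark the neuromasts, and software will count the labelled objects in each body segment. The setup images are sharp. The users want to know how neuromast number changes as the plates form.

A neuromast is counted only if it takes up enough dye. Let N(s) be the true number at plate stage s, and p(k) the probability of detection at the fish's kth DASPEI exposure. Ignoring false detections and other influences on visibility, the expected count is C = N(s) × p(k).

In a fish restained weekly, s and k rise together. Repeated DASPEI reportedly makes labelling unreliable, so a change in C could come from either factor. Missed organs would look like losses or late arrivals. Sharp setup images speak only to p(1), and confocal resolution cannot replace missing dye.

Holding k at 1 removes this confounding. Therefore, take new fish each week, give calcein, follow one or two days later with 0.025% DASPEI for 15 minutes, rinse, image and retire them. Confirm that your optics distinguish the dyes. Order the fish by plate count to infer the sequence. Calcein tolerates weekly repetition, so follow individual plates in a separate cohort given calcein alone.

The shape of p(k) is unknown, and laboratories disagree about the effect. Check it by comparing restained fish with stage-matched, first-exposure siblings at every planned session.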